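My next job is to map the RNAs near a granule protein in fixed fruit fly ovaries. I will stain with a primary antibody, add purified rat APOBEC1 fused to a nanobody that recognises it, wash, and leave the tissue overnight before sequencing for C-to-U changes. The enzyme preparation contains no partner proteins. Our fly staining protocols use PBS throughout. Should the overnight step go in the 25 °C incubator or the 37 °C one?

My habit would be PBS at the flies' own temperature, but that could leave good enzyme looking dead. Purified rat APOBEC1 fusions lacking cofactors can show no editing by Sanger sequencing at 25 °C, or in just 75 mM NaCl. PBS has nearly twice that salt, so picking the warmer incubator isn't enough.

This is known from one nanobody fusion on one RNA, and labs disagree, so in ovaries I count it as a risk. Alongside the first tissue, I'll run duplicate overnight tubes of test RNA in 20, 75 and 150 mM NaCl at 37 °C, in 20 mM at 25 °C, and without enzyme, then read them by RT-PCR and Sanger sequencing.

Cold PBS is fine for binding and washing, though I can't assume it prevents all editing. I'll finish with two cold washes in 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor. The ovaries will then spend 16 hours in that buffer at 37 °C.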